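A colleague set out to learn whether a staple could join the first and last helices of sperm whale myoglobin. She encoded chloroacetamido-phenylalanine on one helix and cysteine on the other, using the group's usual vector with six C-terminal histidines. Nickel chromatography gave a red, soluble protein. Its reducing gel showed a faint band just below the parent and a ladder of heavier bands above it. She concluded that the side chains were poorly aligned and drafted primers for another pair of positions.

Her conclusion goes beyond what this preparation can show. Myoglobin with this electrophile can oligomerize when it is His-tagged and purified on nickel, even at positions that otherwise staple well. The acrylamide and vinylsulfonamide analogs share the problem. The primers she needs first are those that insert a TAA stop before the histidines. Cutting off the tag after purification would not separate chains that have already reacted.

She should express that construct and break the cells in 20 mM potassium phosphate containing 10 mM NaCl at pH 6.0. The clarified extract goes onto SP Sepharose Fast Flow and is eluted at 1 mL/min with a 60-minute linear gradient to 500 mM NaCl in the same buffer. Since nothing now selects for a complete C terminus, she must screen the fractions for truncation products before pooling.

Next she should concentrate with a 10 kDa filter and incubate overnight near pH 8.5, giving unclosed staples a chance to form. The protein is then transferred into 50 mM potassium phosphate at pH 7.0. After she saves a gel sample, any persistent dimer can be removed on Superdex 75 in that buffer.

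The position can then be judged fairly. Densitometry alongside the unstapled parent will estimate the faster stapled form, the parent-like form and the dimer, while a mass decrease of 36 Da confirms the reaction. A minority of dimer is no reason to abandon the site. If dimer still dominates, moving becomes reasonable. If closure is good, she should still measure melting temperature, heme retention and activity, because a staple can form perfectly and do more harm than good.

Support for this advice is qualitative and confined to a few myoglobin designs. Attack by tag histidines and crowding on the resin are both unproven explanations. Keeping a lane for her original sample will show whether changing the route helped.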